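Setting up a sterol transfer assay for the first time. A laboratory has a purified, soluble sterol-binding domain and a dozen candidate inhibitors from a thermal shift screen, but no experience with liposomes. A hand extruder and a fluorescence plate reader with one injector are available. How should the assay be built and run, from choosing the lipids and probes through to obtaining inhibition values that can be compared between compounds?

Use a FRET assay in which dehydroergosterol (DHE) moves from donor liposomes to acceptors containing dansyl-PE.

- Make donors from 90:10 DOPC:DHE and acceptors from 97.5:2.5 DOPC:dansyl-PE (mol%). Dry the chloroform mixtures in glass under nitrogen, then under vacuum for an hour.
- Hydrate to 2 mM in 20 mM HEPES pH 7.4, 150 mM NaCl. Freeze and thaw five times, then extrude 21 times through 100 nm pores. Store dark at 4 °C and use within two days.
- Mix 100 µM of each in black plates at 25 °C, exciting at 310 nm and reading at 525 nm.
- Record a baseline, inject protein and read every few seconds. Titrate protein from 0.05 to 1 µM, aiming for a half-time of about two minutes.
- Preincubate liposomes with compounds in eight threefold dilutions from 30 µM, at 1% DMSO. Include vehicle, protein-free wells with and without compound, and 1 mM methyl-β-cyclodextrin as a positive control.

Fit rates, subtract spontaneous transfer and normalize to vehicle, then obtain IC50s on three separate days. Keep protein and lipid concentrations fixed, since both shift apparent potency. Keep adding protein last, too, and inspect whole traces before fitting. With Aster domains, and possibly others, premixing protein with a steroid gives a temporary lag, so initial rates overstate sustained inhibition. Compounds that also slow cyclodextrin transfer may be acting on the membrane.

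If the reader performs poorly in the UV, use TopFluor-cholesterol with rhodamine-PE, after checking that the protein transfers this bulkier sterol.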